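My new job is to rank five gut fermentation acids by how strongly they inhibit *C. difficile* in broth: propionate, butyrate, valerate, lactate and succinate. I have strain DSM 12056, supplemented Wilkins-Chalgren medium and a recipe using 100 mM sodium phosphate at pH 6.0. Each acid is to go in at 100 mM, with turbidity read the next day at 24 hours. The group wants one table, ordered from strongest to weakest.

A buffer that costs no growth by itself can still change how inhibitory an acid looks. Under my conditions, succinate goes from harmless to strongly inhibitory when 100 mM phosphate is present, and propionate goes from removing over half the turbidity to leaving almost none. Readings with butyrate, valerate and lactate also tend to be lower with phosphate. Nobody has pinned down why. Using one buffer throughout feels fair, but it could put succinate among the inhibitors and crowd the strong acids together near zero.

I therefore need six treatments, counting no acid, at four phosphate levels: 0, 10, 50 and 100 mM. That makes 24 conditions before replication. Within each level, I'll calculate inhibition as 1 − (turbidity with acid ÷ turbidity without), then see whether the scores or their order change.

I mustn't treat the unbuffered ranking as automatically true, since its pH may wander. Every tube gets a pH reading at the start and finish.

If scores shift with phosphate at similar pH, I'll drop the 100 mM recipe. My table will come from a lower concentration, or another buffer, that I've shown keeps pH steady and leaves the scores alone.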